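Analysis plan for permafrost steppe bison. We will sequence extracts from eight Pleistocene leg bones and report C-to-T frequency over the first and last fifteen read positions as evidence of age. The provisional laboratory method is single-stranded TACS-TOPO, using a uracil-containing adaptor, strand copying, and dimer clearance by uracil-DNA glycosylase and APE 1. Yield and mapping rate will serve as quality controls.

The dimer clearance conflicts with our endpoint. In TACS-TOPO preparations of ancient DNA, it eliminates the 3′ C-to-T signal, although 5′ damage, yield and mapping rate appear unaffected. Our controls would therefore overlook it.

We will instead substitute dSpacer, a stable residue bearing no base, for the first adaptor's uracil and use neither enzyme, which preserves both terminal signals. Because this restrains dimers less effectively at very low input, every library will be examined on a gel. Damage frequencies will be reported only from libraries built this way.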